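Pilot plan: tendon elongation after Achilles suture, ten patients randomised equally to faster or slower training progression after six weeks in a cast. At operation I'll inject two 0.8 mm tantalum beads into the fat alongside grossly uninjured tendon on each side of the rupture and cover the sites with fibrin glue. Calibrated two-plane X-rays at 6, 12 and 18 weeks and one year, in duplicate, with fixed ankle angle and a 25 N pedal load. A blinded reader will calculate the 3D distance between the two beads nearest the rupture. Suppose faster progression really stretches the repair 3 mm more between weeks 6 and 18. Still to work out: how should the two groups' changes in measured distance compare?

Let's draw the two tendon stumps, then put the beads where the needle leaves them, in the fat beside the tendon. The X-rays give us the distance between beads. That reports tendon length only if each bead moves with its stump.

We can go through what holds them there. Tantalum is well tolerated and becomes surrounded by a thin fibrous capsule, but that ties it to the tissue it sits in. Here that is soft, mobile fat, which allows the Achilles to glide past its surroundings. Fibrin glue may close the injection track, but it is resorbed within days to a few weeks, before our first measurement. Adhesions might tether some beads, although we chose sites beside uninjured tendon, and remobilisation tends to loosen adhesions.

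We might worry about beads creeping through tendon over months. For beads embedded in sound collagen, that would probably be small relative to 3 mm. Ours have no such anchorage. The tendon can lengthen past them, while subsiding swelling and renewed ankle movement could shift each by roughly millimetres. That is the size of our whole effect, and faster training could itself change the shifting.

The fixed angle and 25 N load standardise posture, but cannot couple fat to tendon. Duplicate films may agree beautifully because the beads stay put during one visit. Changes in spacing between the two beads on the same side could expose drift, though they would miss a pair moving together.

So we shouldn't expect the faster group's measured change to exceed the slower group's by 3 mm. Most likely we will see a smaller, erratic difference, possibly none or even a reversed one, despite real elongation. We should implant the beads within the tendon substance of each stump, clear of the frayed ends and sutures, and check stability using the spacing within each pair. With that change, we would expect about 3 mm more separation between weeks 6 and 18.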